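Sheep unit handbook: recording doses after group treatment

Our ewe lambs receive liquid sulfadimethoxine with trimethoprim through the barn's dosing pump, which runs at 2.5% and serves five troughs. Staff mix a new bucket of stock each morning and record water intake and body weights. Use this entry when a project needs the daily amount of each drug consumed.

1. Assay both drugs in trough water. The labelled ratio can overstate trimethoprim tenfold or more after pumping, even from fresh, uniform-looking stock.
2. Sample the bucket and several troughs before renewal and about 1, 4, 8 and 12 hours later, to distinguish slow filling from loss of one drug.
3. Total each drug's measured mg/L times L/kg drunk over the day's intervals, because both quantities vary.
4. Record any unassayed drug as "not determined". Losses are too poorly characterised for a standard correction.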